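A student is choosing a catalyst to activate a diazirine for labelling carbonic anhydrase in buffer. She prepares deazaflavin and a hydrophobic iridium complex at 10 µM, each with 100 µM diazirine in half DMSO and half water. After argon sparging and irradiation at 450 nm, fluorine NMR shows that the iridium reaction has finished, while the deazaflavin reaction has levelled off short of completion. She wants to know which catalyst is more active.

**Why can she not yet name a winner?**

The solvent that dissolves the iridium harms its rival. Irradiated deazaflavin changes DMSO into dimethyl sulfone, which accelerates its own destruction. The plateau may therefore reflect lost catalyst. Weakened absorption and a proton NMR signal near 3.1 ppm would support that explanation.

**How should she repeat the comparison?**

She should move deazaflavin into 980 µL of phosphate-buffered saline, pH 7.4, using 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst from DMSO stocks. The iridium stays in its original solvent. After 10 minutes of argon sparging, she should irradiate for 1, 2, 5 and 15 minutes. Percentage conversion is 100 × (1 − R/R₀), using diazirine-to-standard integral ratios from lit (R) and dark (R₀) samples.

**Which deazaflavin result should guide her?**

The buffer result should, because it resembles her application. The DMSO effect is only roughly characterised, so comparing her two solvents is the way to learn its size. She should then verify her choice by labelling carbonic anhydrase in aerated buffer.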